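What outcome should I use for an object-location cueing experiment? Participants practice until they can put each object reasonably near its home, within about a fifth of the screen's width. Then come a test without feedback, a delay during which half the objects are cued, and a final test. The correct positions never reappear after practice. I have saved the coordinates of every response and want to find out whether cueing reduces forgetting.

Make your primary outcome drift, the Euclidean distance between an object's final and pre-cue placements, and report distance from the true position as accuracy.

With such forgiving practice, people keep their own approximate locations, which are presumably what cues reactivate. A response can circle the true position without getting any farther from it, so error can conceal forgetting, and protection from it, even after baseline adjustment.

Drop likely baseline guesses, meaning errors over two standard deviations above the person's mean, and match cued and uncued objects on baseline error. With conditions combined, verify that average drift is below average final error for most people. If it isn't, fall back on error. Otherwise, calculate uncued minus cued drift per person and test whether the group mean differs from zero. Positive values indicate stabilization.

To check the role of wild guesses, fit a Gaussian-plus-uniform mixture around each reference point and compare the proportions classed as remembered between conditions.

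Personal offsets are well documented, but the sensitivity advantage remains tentative, so fix these choices in advance.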